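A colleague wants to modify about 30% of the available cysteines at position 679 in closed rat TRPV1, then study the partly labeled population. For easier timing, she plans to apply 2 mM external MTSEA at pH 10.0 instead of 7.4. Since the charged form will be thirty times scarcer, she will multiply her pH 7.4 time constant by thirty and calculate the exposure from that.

This plan would label nearly everything. Although modification at this site follows charged MTSEA, that pH change slows it only about twofold. The likeliest reason is that the reaction is almost saturated, perhaps with some help from extra thiolate or altered gating.

The labeled fraction is 1 − exp(−t/τ), so 30% takes about 0.36τ. Overestimating τ roughly fifteenfold turns that into about five time constants.

She should stay at pH 7.4 and measure how much slowing dilution actually provides. Fresh 2 and 0.1 mM solutions will show this, provided she corrects for rundown and reads current after washout. A roughly 20-fold difference would justify proportional scaling between them. For a much smaller difference, it is worth fitting τ = a + b/C, with C the concentration and a unconstrained, and testing the prediction at 0.05 mM. If that misses, she should calibrate in a range dilute enough for rate to follow concentration.

The factor of thirty should be dropped, and the exposure set to 0.36 times a τ verified in the labeling solution itself.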